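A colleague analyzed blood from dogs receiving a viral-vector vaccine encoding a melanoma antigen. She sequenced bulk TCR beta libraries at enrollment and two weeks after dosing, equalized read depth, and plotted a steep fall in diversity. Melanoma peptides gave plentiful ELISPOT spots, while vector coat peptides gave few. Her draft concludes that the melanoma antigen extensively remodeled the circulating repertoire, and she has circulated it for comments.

Comparing with baseline and letting ELISPOT assign the cause is customary, but each dog received an entire vector preparation along with the antigen. That preparation alone can produce a comparable fall, perhaps tenfold. Coat-peptide ELISPOT misses cells that recognize other components or secrete other cytokines, although their expansion still lowers diversity.

The claim needs sequenced samples from dogs given empty vector, matched in manufacture, dose, route and schedule. At equal depth, calculate D = exp(−Σ p ln p) from clonotype frequencies, and compare each dog's log10(D_after/D_before) across groups. Only the additional change supports an antigen effect. Also compare the summed frequency of clones above 1% and recurring V/J biases, which may distinguish groups whose diversity looks alike. The size of the vector effect is known only from limited mouse work, so it must be measured in dogs.

If those controls are unavailable, the draft should say that diversity declined after vaccination, with antigen and vector contributions unseparated. The ELISPOT still shows that the dogs responded to the melanoma antigen.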